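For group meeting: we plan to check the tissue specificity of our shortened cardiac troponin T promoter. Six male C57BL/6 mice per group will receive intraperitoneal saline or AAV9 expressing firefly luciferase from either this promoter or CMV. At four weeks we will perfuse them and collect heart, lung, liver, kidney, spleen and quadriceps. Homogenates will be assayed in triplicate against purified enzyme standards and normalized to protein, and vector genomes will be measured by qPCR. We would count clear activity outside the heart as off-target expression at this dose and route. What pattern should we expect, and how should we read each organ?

We should expect the troponin promoter to give strong activity in heart and much less elsewhere, while CMV should be broader, probably with substantial heart signal and variable liver and muscle activity. Liver is the likeliest place to see leakage, because AAV9 delivers many genomes there and even a nearly silent promoter could produce measurable enzyme. That would still be real off-target expression under our definition, and qPCR will help us distinguish slight leakage from many copies from stronger activity from a few.

Could a positive organ mislead us? Firefly luciferase stays inside cells, so export from the heart is implausible, and perfusion removes most of the blood that would absorb light. Saline animals establish background, while enzyme standards keep readings comparable across plates. Some tissue-dependent quenching may remain, but it should affect both promoters similarly within an organ.

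Negatives depend more on delivery. Intraperitoneal injections occasionally miss, but low genomes throughout one mouse would reveal that. Quadriceps is informative because a shortened cardiac promoter might lose its restriction within striated muscle, and silence there is persuasive if genomes are present and CMV is active. Lung, kidney and spleen will probably be low, and splenic genomes may represent cleared particles that never express. Where both vectors are silent, we learn little about the promoter itself. CMV can also be silenced in liver, so we shouldn't treat it as a fixed benchmark there.

We will go ahead as designed, since the controls already separate these possibilities. Clear activity above saline in any noncardiac organ counts as off-target expression, reported relative to heart and alongside genome copies. Background activity despite good delivery supports promoter restriction, while background activity with poor delivery means only that the organ is spared at this dose and route.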